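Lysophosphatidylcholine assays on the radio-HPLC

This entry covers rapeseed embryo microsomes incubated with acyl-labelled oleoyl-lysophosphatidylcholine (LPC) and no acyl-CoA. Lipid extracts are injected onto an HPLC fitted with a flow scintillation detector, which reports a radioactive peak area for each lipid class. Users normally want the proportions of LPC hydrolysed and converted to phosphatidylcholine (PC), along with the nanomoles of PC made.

1. Measure the membranes' own LPC first, because the detector cannot see unlabelled lipid. Isolate it by TLC and quantify its fatty acid methyl esters by gas chromatography with an internal standard. Content per mg times mg of protein gives E. Safflower's value, near 14 nmol/mg, is only a guide.

2. Keep the labelled dose, A, equal to E or a little lower. This step matters most. Loading extra substrate to enlarge the peaks can switch the leading product from PC to free fatty acid. Improve small peaks by increasing specific activity.

3. Follow the reaction at 30 °C for about 15 minutes, and compare doses of 0.5E, E, 2E and 5E. The switch is sparsely documented, so you need to see whether your own batch is sensitive.

4. Use a gradient that resolves LPC, PC, free fatty acid and diacylglycerol (DAG). Convert areas to dpm, since counting efficiency can vary with solvent.

5. Sum PC and DAG to obtain T, and record free fatty acid as H. Oilseed membranes can quickly turn fresh PC into DAG, probably through headgroup exchange, so PC alone understates transacylation.

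6. Report T/(T + H) as the transacylated fraction of metabolised LPC. For the route's contribution to glycerophosphocholine, use (T/2)/(T/2 + H), because it consumes two LPC molecules for each one released.

7. Calculate S = stock dpm/nmol × A/(A + E), then estimate nmol PC as T/(2S). Membrane LPC dilutes a matched dose about twofold, provided the two mix and react alike.

8. Collect PC from a run without scintillant and treat it with phospholipase A2 to verify its origin. Transacylation distributes oleoyl label about evenly, while residual acyl-CoA leaves roughly 90% at sn-1.

9. Run a choline-labelled control and examine the aqueous phase too. Expect labelled PC and glycerophosphocholine. Labelled phosphocholine suggests that phospholipase C contributes DAG.

10. Describe the outcome as partitioning in vitro, since these conditions establish neither maximal rates nor cellular flux.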